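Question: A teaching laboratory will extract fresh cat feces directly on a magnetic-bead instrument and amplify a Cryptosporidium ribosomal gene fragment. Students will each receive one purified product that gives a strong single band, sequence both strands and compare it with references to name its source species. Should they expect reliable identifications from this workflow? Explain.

Model answer: A crude specimen feeds a sensitive enzyme reaction, so substances carried with it could suppress the signal. Enzymes that detect a diatom sugar polymer can fail entirely in concentrated medium, possibly inhibited by neighbouring polymers. Direct cat fecal extracts are also very often inhibitory, and a survey would benefit from washing the feces in 2:1 chloroform:methanol before extracting the dried solids.

Inhibition misleads, however, when a conclusion rests on an amount or an absence. These students start with products that have already amplified, and ask only what those products are. A delay of several cycles does not turn one species' sequence into another's.

They should therefore expect reliable identifications wherever the reads are clean and match a reference. No wash or repeat extraction is needed, and they can sequence and align as planned.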